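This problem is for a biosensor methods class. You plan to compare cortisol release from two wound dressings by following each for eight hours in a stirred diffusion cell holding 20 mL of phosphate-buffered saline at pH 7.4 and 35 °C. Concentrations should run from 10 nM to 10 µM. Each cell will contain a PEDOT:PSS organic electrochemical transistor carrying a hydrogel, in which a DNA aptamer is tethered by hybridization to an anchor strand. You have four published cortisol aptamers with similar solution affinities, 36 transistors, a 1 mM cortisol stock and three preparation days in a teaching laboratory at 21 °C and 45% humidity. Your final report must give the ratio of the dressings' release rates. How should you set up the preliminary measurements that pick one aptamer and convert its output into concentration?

Could I simply run quick bench titrations and choose the largest response? Similar solution affinities don't guarantee similar behaviour once tethered, so I do need to compare assembled devices. But small drops could evaporate at 45% humidity, concentrating the salt to which the transistor responds, and binding at 21 °C may differ from binding at 35 °C.

Would warm, immersed titrations be enough? Only if the aptamer stays put. It is held by base pairing, which warmth weakens and cortisol binding may disrupt. Once it escapes into 20 mL of stirred buffer, it is unlikely to return. The strongest early responder might therefore fade fastest, and its output might reflect accumulated exposure rather than present concentration.

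Wouldn't that cancel in the ratio? I can't assume so, because the dressings give different exposure histories and the response saturates.

What comes with the cortisol? The stock may contain alcohol, reaching up to 10 µM/1,000 µM = 1%, so I would match solvent throughout.

What would I do, then? I would select and calibrate in covered, stirred cells containing 20 mL of buffer at 35 °C, with fully hydrated gels. On day one, I would run four devices per aptamer (4 × 4 = 16) for eight hours, one in blank buffer and three through rising and falling concentrations, choosing on range and repeatable response. On day two, I would calibrate six fresh devices from 10 nM to 10 µM, fitting baseline-normalised current against concentration. On day three, six more would test that curve against known eight-hour ramps, leaving 36 − 16 − 6 − 6 = 8 for the dressings.

How sure am I? Aptamer loss is only a risk, and I would expect a trustworthy ratio if the ramps read correctly. If they don't, I would read timed aliquots using brief, identically calibrated exposures.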